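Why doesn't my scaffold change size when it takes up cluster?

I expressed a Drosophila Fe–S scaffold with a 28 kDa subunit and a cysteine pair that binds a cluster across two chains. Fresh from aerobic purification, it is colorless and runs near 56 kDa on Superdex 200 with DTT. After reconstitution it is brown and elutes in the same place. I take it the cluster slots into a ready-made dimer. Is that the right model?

You would get those same two traces if the cluster simply displaced another bridge. Your starting protein may have picked up a metal such as zinc at the shared cysteines, and neither its lack of color nor the DTT excludes that.

The missing sample is metal-free protein. Prepare it with dipicolinic acid (100 mM, in 25 mM MOPS at pH 7.0) overnight at room temperature. Load it and your original stock at identical concentrations, using degassed buffer with reductant. Movement toward 28 kDa suggests that metal held the chains together.

To find where, change the cysteine pair to alanines. You are looking for a variant that is folded by CD or NMR and runs as a monomer even without chelator.

Then repeat your anaerobic reconstitution, starting from stripped monomer with the chelator removed. If a brown dimer appears, even in partial yield, while the variant remains single, cluster binding drives dimerization. Keep your present model if the pair survives both the substitutions and demonstrated metal removal.

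How often this happens is unknown. ICP-MS on the stock and the stripped sample will show whether yours actually lost a metal.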